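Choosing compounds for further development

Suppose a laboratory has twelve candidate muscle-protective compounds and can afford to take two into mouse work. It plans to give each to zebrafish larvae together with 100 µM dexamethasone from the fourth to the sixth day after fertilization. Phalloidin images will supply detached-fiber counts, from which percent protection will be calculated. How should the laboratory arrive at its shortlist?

The natural first attempt is to fix at the end of dosing and compare each compound with dexamethasone alone. However, the steroid induces atrophy genes without visibly disrupting most fibers. With almost no damage to prevent, percent protection becomes a ratio of noise.

A workable remedy is to finish with 1 hour at 39 °C, with larvae awake, before prompt fixation and blind counting. Include vehicle groups and matching dishes at 28.5 °C. Check that compounds do not alter swimming, since heat may act through movement, although direct injury is also possible. Shorten the exposure if vehicle controls are damaged.

Using mean counts from heated larvae, calculate:

Protection (%) = 100 × (steroid alone − steroid with compound) / (steroid alone − vehicle).

Wild-type detachment is mild, so first confirm that the denominator clearly exceeds its uncertainty. If it does not, consider sirt1 mutants, which detach more.

A link between these counts and muscle mass or strength is not established. Shortlist the compounds that reproducibly lower susceptibility under heat challenge, and measure mass and strength directly in the mice.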